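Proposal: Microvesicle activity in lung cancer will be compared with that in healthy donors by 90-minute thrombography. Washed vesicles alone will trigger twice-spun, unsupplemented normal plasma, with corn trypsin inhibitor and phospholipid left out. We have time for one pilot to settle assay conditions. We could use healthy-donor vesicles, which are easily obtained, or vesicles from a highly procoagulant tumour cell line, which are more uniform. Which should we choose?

Review: The study spans strong and weak stimuli in a medium that dampens them. A strong stimulus can overwhelm such damping, so success at the top of a range says little about the bottom.

Cell-line vesicles would probably overcome the plasma's tissue factor pathway inhibitor (TFPI) and make the protocol look sound. Healthy-donor vesicles would then give unfinished, poorly repeatable curves in the real study, costing you much of the control group's data.

Choose the donor vesicles, and use the pilot to establish TFPI blockade, which these samples need despite the additives being left out. Titrate inhibitory anti-human TFPI antibodies from a starting dose of 100 µg/mL, preincubating the plasma for 15 minutes at 37°C. Include a vesicle-free blank at each dose. The pool should come from tubes picked for low contact activation, such as Sarstedt Monovette 0.106 M, because the blanks must not rise. Aim for donor curves that all finish, with duplicate variation in peak of around 6%.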